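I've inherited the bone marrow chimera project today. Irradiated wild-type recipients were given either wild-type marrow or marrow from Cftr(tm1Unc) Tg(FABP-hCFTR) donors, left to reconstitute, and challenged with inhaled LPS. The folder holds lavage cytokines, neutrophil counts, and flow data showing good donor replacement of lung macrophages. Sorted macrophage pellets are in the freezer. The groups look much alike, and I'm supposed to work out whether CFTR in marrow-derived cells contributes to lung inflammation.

The transplant only tests that if the graft lacks CFTR. These donors carry a human rescue gene, and it travels with their marrow. Although its promoter is meant to be intestinal, their marrow-derived macrophages make human CFTR RNA at roughly the normal mouse level. I may therefore have two CFTR-expressing groups, which would tend to hide an effect. More recipients won't fix that, and neither will giving the control donors the transgene.

The main job is a repeat with Cftr-null donors that aren't gut-corrected, against wild-type littermates. If obstruction makes those impractical, I'll use LysM-Cre deletion with Cre-matched controls and measure deletion efficiency, accepting that this narrows the question to myeloid cells.

I'll check the frozen pellets now, and the new grafts later, as follows.

1. I'll treat the RNA with DNase and run one mouse-specific assay in the disrupted region and one that detects human CFTR. My controls will be wild-type macrophages, CFTR-expressing human epithelial cells, and reactions without reverse transcriptase.

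2. If I have to use cross-species primers, a signal there with no mouse-specific signal suggests the transgene. I'll sequence the product to exclude residual mouse RNA.

3. With that shared assay, I'll calculate ΔCt as CFTR Ct minus reference gene Ct, then ΔΔCt as mutant ΔCt minus wild-type ΔCt. Relative abundance is 2^(−ΔΔCt), provided both species amplify with similar efficiency.

4. I'll look for protein with an antibody recognizing both species, ideally beside transgene-free null cells.

For now, my summary will say that the grafted macrophages lack mouse Cftr but probably express human CFTR. I shouldn't claim that the transgene rescued the response, because evidence for its functional effect is thin. Comparing null donors with and without it would test that. Meanwhile, these chimeras can't rule out a role for macrophage CFTR.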